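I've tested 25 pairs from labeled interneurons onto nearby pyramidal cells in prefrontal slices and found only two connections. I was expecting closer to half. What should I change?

I'd first check what your label marks, because a rate near half applies to PV and somatostatin cells within about 100 µm. VIP and many calretinin cells mainly target other interneurons, so 2 in 25 could be correct for them, and GAD65 or 5-HT3A lines include many such cells. A line characterized elsewhere may also label a different mix in prefrontal cortex. Look through your existing firing patterns, and stain a few sections for PV, somatostatin and VIP. If the population is wrong, use PV-Cre or Sst-Cre with a reporter.

If they are the right cells, you may be missing small responses. With a low-chloride internal, holding near −70 mV leaves little driving force. Use a cesium internal in the pyramidal cell and hold at 0 mV, or raise its chloride to 40 to 70 mM and hold at −70 mV. Keep potassium gluconate in the interneuron, confirm that every pulse evokes a spike, and average 30 to 50 sweeps of five spikes at 20 Hz, delivered every 10 s. Keep access below 20 MΩ, especially for the small dendritic inputs from somatostatin cells. A quick check is to look for spontaneous IPSCs in your old traces, since their absence points to a detection problem.

The next suspect is cut axons. Use 300 to 350 µm slices and choose cells in the same layer, less than 50 µm apart and at least 50 µm deep. Pick slices where apical dendrites run parallel to the surface, which the most rostral coronal sections often fail to give you. Biocytin in the interneuron will show whether its axon ends in a bleb at the surface.

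Next session, change the internal, depth and spacing together, and hold each interneuron while testing three or four pyramidal cells. If another 15 to 20 pairs yield little, express channelrhodopsin using a matching Cre line. Large light-evoked IPSCs would show that the pathway exists and let you study it without pairs.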